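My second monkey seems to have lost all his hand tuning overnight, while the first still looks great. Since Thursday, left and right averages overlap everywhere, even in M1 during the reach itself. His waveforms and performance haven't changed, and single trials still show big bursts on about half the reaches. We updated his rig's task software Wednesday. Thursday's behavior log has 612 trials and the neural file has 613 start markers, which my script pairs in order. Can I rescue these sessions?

Yes, very probably. An extra start marker near the beginning would make your script pair nearly every trial with its neighbor's label. With randomized hands, each average becomes an even mix of left and right, so tuning vanishes while single trials still burst on half the reaches. Wednesday's update probably added a marker at task startup, or sends one for an aborted trial that isn't logged.

For a quick test, drop Thursday's first marker and replot a previously well-tuned M1 unit. Then establish the correct pairing from timing alone, so you aren't choosing whichever alignment gives the nicest tuning. Compare the intervals between neural markers with those between logged trial starts. Try deleting each of the 613 markers in turn, fit a straight line between the two sets of times to allow for clock drift, and keep the deletion with the smallest residuals. They should fall to your usual timing jitter, typically a few milliseconds or a video frame, across the whole session. Do this separately for every session since the update, as the number and position of extras may vary.

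If no single deletion works, look for a mixture of duplicated and missing markers, and match trials by nearest timestamp after aligning the clocks. If the log lacks usable times, match on reward pulses, trial durations or any hand signals in the neural file, and discard only the stretches that remain ambiguous. Should the extra marker turn out to be the last one, your pairing was already right, so check whether the update changed the log's hand column or condition codes by comparing a few dozen trials with video or movement traces.

Before recording again, have the task send the trial number and hand as digital codes, and make your script stop whenever counts or times disagree. Run a short dummy session with an abort and a pause to see what produces the extra marker, and hold off updating the first monkey's rig until that passes.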